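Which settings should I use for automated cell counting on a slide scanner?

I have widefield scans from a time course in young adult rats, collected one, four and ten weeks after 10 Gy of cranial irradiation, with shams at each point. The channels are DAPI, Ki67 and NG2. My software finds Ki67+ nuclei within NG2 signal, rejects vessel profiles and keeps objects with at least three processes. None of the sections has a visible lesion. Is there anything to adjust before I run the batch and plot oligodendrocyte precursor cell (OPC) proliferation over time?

You need an Iba1 channel, because no branching threshold will make this count specific to OPCs. Your filter also passes dividing microglia, which can be NG2+ and generally keep extensive processes in unlesioned brain.

That can distort the shape of your curve. Expect around eightfold more dividing microglia at one week, with the response largely gone by ten. OPCs also respond early, so the microglial contribution would blend into a plausible peak.

1. Prepare Ki67/NG2/Iba1 sections from irradiated rats and age-matched shams at every time point. Many microglia show no detectable CD68, so it cannot serve as the exclusion marker.
2. Use the scanner to locate Ki67+ nuclei, then score them in confocal stacks at roughly 0.5 µm spacing. Require labeling around the nucleus itself. A flat scan can merge a microglial cell with an NG2+ process resting against it.
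3. Make Iba1 the first decision in your classifier. All positive cells go into a microglia/macrophage class. Only nonvascular NG2+/Iba1− cells become presumptive OPCs.
4. Validate that class on separate NG2/Iba1/PDGFRα sections, where virtually all its members should be PDGFRα+.
5. Export both dividing classes as cells per cubic millimeter for each region, age and interval.

To see how much the curve moves, calculate these quantities at each interval:

c = (NG2+/Ki67+/Iba1+ cells)/(all NG2+/Ki67+ cells)

Corrected fold change = pooled fold change × (1 − c_treated)/(1 − c_sham)

Do not reuse one c across groups or weeks. The expected time course rests on single doses in male rats, and the NG2+ share of dividing microglia is uncertain, so measure it throughout.

If the existing scans are all you can get, describe the curve as proliferating NG2+ cells that may include OPCs and microglia. Neither version of the curve establishes population growth or oligodendrocyte production.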